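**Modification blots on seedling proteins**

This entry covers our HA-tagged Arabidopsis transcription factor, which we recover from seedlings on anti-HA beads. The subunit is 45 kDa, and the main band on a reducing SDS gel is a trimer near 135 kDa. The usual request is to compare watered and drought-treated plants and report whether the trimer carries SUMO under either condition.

1. **Dissociate the trimer by prolonged heating in 2× SDS loading buffer before probing.** SDS-resistant assemblies can hide SUMO on a blot even when HA stains well. Use 125 mM Tris-HCl (pH 6.8), 4% SDS, 20% glycerol, 200 mM DTT and bromophenol blue, on beads prepared with N-ethylmaleimide to block SUMO removal.
2. **Reserve an equal portion for ordinary preparation.** This reference reveals modified monomers that were already present. If they are plentiful, isolate the trimer first.
3. **Determine the heating time.** No universal condition exists, so try 5, 15, 30 and 60 minutes at 95°C. Go cooler and longer if the protein fragments or aggregates.
4. **Follow conversion with anti-HA.** Take the gentlest nearly complete treatment. Require a rising monomer band, because destruction also removes trimer.
5. **Blot both preparations for HA and SUMO.** One SUMO should put the subunit near 60–65 kDa. Check specificity with SUMO protease.
6. **Report negatives only with successful dissociation and a visible SUMO-positive control.** Evidence for masking is sparse and comes from animal kinases, so let the paired lanes show whether it applies here.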